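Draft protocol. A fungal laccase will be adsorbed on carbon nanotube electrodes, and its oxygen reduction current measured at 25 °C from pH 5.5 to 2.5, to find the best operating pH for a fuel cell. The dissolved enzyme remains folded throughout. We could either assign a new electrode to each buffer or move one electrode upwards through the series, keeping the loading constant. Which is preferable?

Comments. Reusing an electrode assumes that tolerance in solution survives immobilisation. Yet acid can irreversibly silence a bound protein that would stay folded if free, probably because the surface alters its structure.

That is only a suspicion for laccase on nanotubes. If it applies, starting at pH 2.5 would depress every subsequent current, and you might reject a good catalyst. Use new electrodes, and establish how much acid this pairing can recover from:

1. Record a steady, background-subtracted current at pH 5.5 on each electrode.
2. Take each to one lower pH, proceeding in half-unit steps.
3. Return it to 5.5 and divide the final current by the initial one.
4. Compare with a control given identical transfers at 5.5.
5. Discard unrecovered electrodes, and choose the operating pH from the range where recovery matches the control.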